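Can a test fail simply by not getting in? Antibiotics are tried against bacteria on catheter pieces implanted in rodents. In intact tubes an active drug can look ineffective, probably because host tissue plugs the ends, so the tubes are better split lengthwise.

Antibodies stain cells inside nematode larvae only after the cuticle is partly digested. Strains need different digestion times, for unknown reasons, and an underdigested one looks negative. Both tests can mistake inaccessibility for biology.

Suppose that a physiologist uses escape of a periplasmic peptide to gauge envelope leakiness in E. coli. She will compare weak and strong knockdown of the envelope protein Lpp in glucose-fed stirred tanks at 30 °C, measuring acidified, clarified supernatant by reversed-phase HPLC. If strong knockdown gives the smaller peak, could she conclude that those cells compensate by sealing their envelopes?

Her treatment may alter the target's packaging, and better-protected targets read lower. Strongly depleted cells shed membrane vesicles, which probably shelter peptide from acid as tube and cuticle shelter their contents. HPLC can then miss nearly everything, making leaky cells seem sealed, even though added standard and microtiter samples assay well.

She should open the packaging by heating untreated, unfiltered supernatant in SDS sample buffer. She can then quantify the intact peptide on a Coomassie-stained Tricine gel against purified standards. HPLC becomes trustworthy only once it matches that gel on early, middle and late samples at each knockdown strength.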